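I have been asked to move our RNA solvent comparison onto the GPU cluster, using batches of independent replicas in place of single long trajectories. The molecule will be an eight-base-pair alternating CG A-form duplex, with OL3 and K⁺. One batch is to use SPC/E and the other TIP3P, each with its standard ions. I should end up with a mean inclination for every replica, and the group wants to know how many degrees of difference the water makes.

Ordinarily I would subtract one batch mean from the other and call that the water effect, but the batches also differ in their ion parameters. For this duplex I should expect about 1–2° more inclination in the SPC/E setup, much of it due to the ions. Extra replicas would only give me a more precise value for the two effects combined.

So I need four batches. I will call SPC/E and its ion set A, and TIP3P and its ion set B. Besides the two matched batches, I will build water A with ions B and water B with ions A. All four must have the same box size and ion numbers, so I will set these myself and check that the build script has really loaded the ion file I asked for.

About 1 μs per combination is a workable amount of sampling, and each replica needs long enough for its ions to settle. I will drop the two terminal base pairs at each end and average inclination over the middle four. Replica means will give me the noise. I will also count K⁺ within about 3.5 and 6.3 Å of the RNA to see whether binding follows the ion set, although extra binding is only a possible reason for the change in shape.

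With I(w,p) as the inclination in water w with ion set p, the average ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Taking that away from I(A,A) − I(B,B) leaves the average water effect, which is the number the group wants. I will also compare the two swaps individually.

If inclination follows the ion set, I will credit the ions, and if it stays with the water model, I will credit water. If it falls between, or the swaps disagree beyond noise, I will tell the group that both contribute.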